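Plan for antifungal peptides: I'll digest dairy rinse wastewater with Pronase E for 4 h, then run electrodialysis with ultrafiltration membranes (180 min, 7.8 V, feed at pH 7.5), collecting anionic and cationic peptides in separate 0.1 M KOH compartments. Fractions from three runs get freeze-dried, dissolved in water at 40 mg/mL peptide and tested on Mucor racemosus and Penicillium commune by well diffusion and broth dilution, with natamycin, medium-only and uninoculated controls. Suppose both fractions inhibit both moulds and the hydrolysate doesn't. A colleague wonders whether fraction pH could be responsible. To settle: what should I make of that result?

Both assays respond to anything that stops mould growing, so consider what the fractions would contain if no peptide were active. Both are collected in 0.1 M KOH, which is about pH 13 and 5.6 g/L. Freeze-drying removes the water but leaves the potassium, as hydroxide, carbonate or other salts. The hydrolysate never receives that addition.

The amounts could be large. If the recovered peptide is roughly 0.5 to 2 mg/mL, bringing it to 40 mg/mL concentrates everything 20- to 80-fold, nominally giving 2 to 8 M potassium. Electrodialysis may remove or neutralise a good part of the KOH, depending on your membrane arrangement, but even a tenth remaining as base gives 0.2 to 0.8 M. That would overwhelm the buffering of the peptides and ordinary fungal medium. Absorbed carbon dioxide offers little rescue, since potassium carbonate solutions are still around pH 11 to 12. These moulds tolerate a fairly wide pH range, but such alkalinity could readily clear a zone and inhibit through several broth dilutions.

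Neutralising alone wouldn't settle it, because it converts the base to salt, and molar salt can slow growth too, particularly of Mucor. Your natamycin, medium-only and uninoculated controls reveal neither effect. Two oppositely charged fractions inhibiting both moulds while their parent does nothing is just what a shared collection solution predicts, although peptide enrichment could also produce it.

Your colleague is probably right, and I would attribute the result to carried-over alkali, with a possible salt contribution, until shown otherwise. Measure pH and conductivity in the reconstituted fractions and assay wells. Then neutralise and desalt by a method that retains small peptides, checking recovery, and retest in buffered medium. Include a peptide-free electrodialysis run concentrated by the same factor, plus a blank matched for pH and conductivity. Activity that survives cleanup, exceeds those blanks and disappears on complete peptide hydrolysis would support antifungal peptides.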